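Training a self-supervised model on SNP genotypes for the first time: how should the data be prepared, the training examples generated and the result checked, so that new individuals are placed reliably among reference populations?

I would train a small contrastive encoder to recognise degraded copies of the same individual, and keep it only if it matches or beats PCA on held-out samples.

To prepare the data:

- Remove SNPs and individuals with over 5% missing calls and SNPs with minor allele frequency below 1%, then prune for linkage (PLINK's --indep-pairwise 50 5 0.2).
- Split roughly 70/15/15 into training, validation and test sets within populations, keeping relatives together. Derive frequency filters and pruning from training data only.
- One-hot encode genotypes with a fourth state for missing. Freeze the SNP order, genome build and allele coding, since swapped coding silently misplaces new samples.

For training, generate two fresh views of each individual per batch, mainly by flipping alleles: change 0 or 2 to 1, and 1 to 0 or 2 with equal chance. Then mask calls as a supplement. Draw separate flipping and masking rates for each view, uniformly from 0 to 99%. This far exceeds real error rates, but masking alone, even when heavy, tends to place new individuals less accurately, possibly because the untouched calls still fingerprint each individual. If new samples will come from a sparser array, include its missingness pattern. Sample small populations more often. If they are very small and you can phase the data, simulated offspring of training individuals add useful variety.

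Start with two or three dense layers, a 32-dimensional embedding and a small projection head that you discard afterwards. Use InfoNCE at temperature 0.2, batches of 256 and Adam at 0.001, stopping when validation accuracy plateaus. Assign individuals by their five to ten nearest references in the full embedding, keeping two-dimensional plots for display.

To check the result:

- Compare recall per population with nearest neighbours on about 20 PCs, projecting test samples onto the training axes.
- Train five seeds and check that assignments agree.
- Compare maximum flipping rates of 0, 50 and 99% on the validation set, since the benefit is less certain with subtle structure, pruned panels or an embedding this large.
- Mask test samples progressively. Drift towards the centre shows where to set your minimum call rate.
- Colour by plate and call rate to expose technical clusters.

Finally, withhold an entire population from training. Nearest neighbours will assign its members somewhere regardless, so use their distances to choose a cutoff beyond which samples are reported as unassigned.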